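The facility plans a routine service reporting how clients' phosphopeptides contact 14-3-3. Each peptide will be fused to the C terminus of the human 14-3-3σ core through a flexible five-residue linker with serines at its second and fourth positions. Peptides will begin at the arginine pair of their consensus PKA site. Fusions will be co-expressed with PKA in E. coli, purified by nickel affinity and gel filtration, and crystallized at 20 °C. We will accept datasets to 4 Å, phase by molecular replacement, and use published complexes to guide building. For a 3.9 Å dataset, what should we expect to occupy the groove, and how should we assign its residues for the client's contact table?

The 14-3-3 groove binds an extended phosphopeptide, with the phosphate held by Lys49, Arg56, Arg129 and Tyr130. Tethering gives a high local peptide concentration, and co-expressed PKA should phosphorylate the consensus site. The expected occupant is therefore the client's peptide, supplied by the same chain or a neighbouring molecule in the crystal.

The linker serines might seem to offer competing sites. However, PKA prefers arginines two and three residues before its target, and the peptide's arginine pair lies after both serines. That makes them poorer substrates, but is the preference enough to exclude them after hours with overexpressed kinase? Purification would not reliably remove such a species, and at 3.9 Å one phosphoserine on a tube of density looks much like another. Although it could not be predicted from the consensus, it has been found experimentally that a linker serine just ahead of the arginines can apparently be phosphorylated and occupy the groove backwards, in place of the intended motif. The evidence is thin and the frequency unknown, but this linker has that arrangement. Copying a published complex could then give the wrong residue and the wrong direction.

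The client's site remains the first hypothesis, to be tested in each groove. Using a map calculated without peptide, residues should be traced and counted from the folded core's C terminus, including those of symmetry mates, with linker and client candidates built in both directions. Unless one clearly wins, the report should show only phosphate and backbone, call the assignment ambiguous and omit the contact table. Future constructs should use a linker without serine or threonine.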